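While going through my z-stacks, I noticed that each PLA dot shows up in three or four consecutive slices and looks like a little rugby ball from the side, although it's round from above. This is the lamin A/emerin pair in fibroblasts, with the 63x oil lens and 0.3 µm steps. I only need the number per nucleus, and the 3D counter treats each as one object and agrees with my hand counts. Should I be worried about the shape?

No, that's just how a PLA dot should look. A microscope resolves about three times less well along z than across the image, roughly 0.6 to 0.8 µm versus 0.2 to 0.25 µm with a lens like yours. Any tiny bright object is therefore stretched into a rugby ball, and three or four slices at 0.3 µm is about what you'd expect.

Your step size catches every dot several times, and the counter agrees with your hand counts, so carry on. You don't need deconvolution or finer steps. Just keep to a few habits as you collect the rest:

1. Start and finish each stack about 1 µm beyond the nucleus, because this pair sits at the envelope and you want both the top and bottom surfaces.
2. Keep counting in 3D, since a projection can merge dots on the upper and lower surfaces.
3. If you use a DAPI mask, expand it by about 0.5 µm so that dots on the rim are included.
4. Use the same acquisition, threshold and size settings across conditions, and hand-check a couple of nuclei from whichever has the most dots, as that's where neighbours would first be counted as one.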